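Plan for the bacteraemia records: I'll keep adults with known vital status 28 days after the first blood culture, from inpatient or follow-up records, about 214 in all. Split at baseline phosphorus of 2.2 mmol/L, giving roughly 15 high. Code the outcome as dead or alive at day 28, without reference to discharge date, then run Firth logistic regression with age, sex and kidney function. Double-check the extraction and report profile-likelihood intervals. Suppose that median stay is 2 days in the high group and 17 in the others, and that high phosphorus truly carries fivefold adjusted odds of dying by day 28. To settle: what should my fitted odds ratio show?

Stays of 2 versus 17 days make me wonder about discharge as a competing event. That would matter if observation ended at discharge, but I count deaths through day 28 wherever they occur. A short stay, whether ended by death or discharge, therefore doesn't shorten the window.

Requiring known status could introduce bias if early leavers were hard to trace. Losing half the high group's survivors, and nobody else, would double the odds ratio. With follow-up records available, nothing suggests such a loss, and counting exclusions by group will check it.

Could I run short of events? Assuming roughly 20% mortality among the other 199, I get about 40 deaths and odds of 0.25. Fivefold odds gives 56% mortality, or about eight deaths among 15, which could also explain their short stays. That is enough for four predictors with Firth's method. Those counts give a standard error of roughly 0.55 for the log odds ratio, somewhat more after adjustment.

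I should therefore expect an adjusted odds ratio near 5, with a 95% interval of roughly 1.6 to 16. Sampling could easily put the estimate at 3 or 8, but the difference in stay won't systematically distort it.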